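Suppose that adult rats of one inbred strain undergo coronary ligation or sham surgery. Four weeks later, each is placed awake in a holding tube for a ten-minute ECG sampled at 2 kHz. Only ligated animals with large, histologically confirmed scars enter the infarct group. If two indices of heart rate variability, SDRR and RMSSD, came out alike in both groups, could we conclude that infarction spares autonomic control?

Failed ligation is the obvious worry, but histology excludes it. What remains is that a decline is being sought from a starting level that nobody has examined. If the subjects and their handling together bring a measure near its lower limit, healthy and damaged groups will read alike.

The rat strain and the tube might be such a combination. The difference would then be understated, and disturbed autonomic control would be declared intact. For these rats that is only a suspicion, but it can happen in mice. Restrained C57BL/6 mice have so little variability, probably through sympathetic predominance, that infarction may barely reduce it. C57BL/6 × 129/Sv F1 hybrids can begin three to four times higher and drop by 60–80%, although about half die after infarction. Even in mice, laboratories disagree.

The conclusion must therefore wait until the strain's baseline has been checked under the actual recording conditions. Record healthy rats of this and another strain for ten minutes in the same tubes, then repeat under atropine and propranolol at doses suitable for rats. A much higher baseline in the second strain, with the gap closing under blockade, would suggest that the first had little room to fall. In that event, repeat the experiment in the more variable strain, allowing for its own surgical losses.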